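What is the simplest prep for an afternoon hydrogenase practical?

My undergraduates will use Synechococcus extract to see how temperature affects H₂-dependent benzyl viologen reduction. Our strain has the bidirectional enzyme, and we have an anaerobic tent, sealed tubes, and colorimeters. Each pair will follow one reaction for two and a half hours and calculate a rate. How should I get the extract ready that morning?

The usual prep is to lyse, spin, and hand out the supernatant, but those reactions may flatten about thirty minutes into class, even without a leak. Inside the tent, run the supernatant over a desalting column equilibrated with deoxygenated buffer, then add fresh reduced glutathione to 2.5 mM. Do both, because desalting alone improves the rate but still lets it fade. The combination can roughly double the top speed. Your strain and temperatures may behave differently, so rehearse with plain extract, desalted extract, and desalted extract containing glutathione.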